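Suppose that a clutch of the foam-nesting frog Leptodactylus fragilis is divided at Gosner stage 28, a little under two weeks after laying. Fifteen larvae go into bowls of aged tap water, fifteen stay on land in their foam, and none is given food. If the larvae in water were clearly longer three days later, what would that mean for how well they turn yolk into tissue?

Length cannot settle this, because unfed larvae are not necessarily fasting. Within two days in apparently clean water, such larvae show brown-filled guts, signs of feces and no visible yolk, while their smaller siblings on land remain packed with yolk. Faster yolk use probably supports the growth. They probably also swallow something, which may or may not add to it. Photograph both groups from below, scoring yolk and other gut contents separately. If unexplained contents appear, report the larger size in water and name both yolk use and incidental feeding as possible contributors.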